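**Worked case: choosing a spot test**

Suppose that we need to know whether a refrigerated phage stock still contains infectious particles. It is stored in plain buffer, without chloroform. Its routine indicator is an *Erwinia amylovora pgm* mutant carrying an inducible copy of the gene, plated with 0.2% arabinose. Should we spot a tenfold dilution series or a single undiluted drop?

Solvent carryover might ordinarily raise fears of false clearing, but this stock contains none.

The indicator does involve a switch that can act independently of its target. In shallow wells, acid and base feeds used to control a surfactant produce vortices even when no surfactant forms. Arabinose, too, can make this mutant susceptible to some phages without the gene, creating false evidence of complementation.

That mistake requires a claim about why the cells are susceptible. We are asking only whether the phage is infectious. The sugar may well contribute to the lawn's sensitivity, but a plaque requires phage multiplication either way.

Use the routine indicator with its usual arabinose, and choose the dilution series, because a concentrated drop can clear cells without productive infection. Incubate overnight and look for separate plaques, which establish that infectious particles remain.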